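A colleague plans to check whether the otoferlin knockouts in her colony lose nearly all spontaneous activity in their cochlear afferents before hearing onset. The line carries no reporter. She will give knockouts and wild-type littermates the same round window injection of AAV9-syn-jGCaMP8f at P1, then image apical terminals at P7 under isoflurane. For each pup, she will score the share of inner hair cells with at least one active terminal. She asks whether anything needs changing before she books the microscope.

Confirm that the injected wild-type pups are active before interpreting any silent knockout. In recordings of five minutes or longer, they should show terminal activity at nearly half of their inner hair cells. If they fall well short, a quiet mutant could simply reflect a preparation that isn't working.

There would be reason to change the plan if she wanted a baseline event rate. This viral protocol gives around a tenth of the detected transients that transgenic GCaMP6 gives, an approximate figure because the mouse lines differ too. A baseline would therefore justify crossing in a reporter.

Her question, however, is whether activity all but disappears, and both genotypes receive the same injection. The virus resolves a contrast that large, since otoferlin knockouts have active terminals at very few hair cells. Months of extra breeding would add little to that answer.

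The plan is sound. She should inject 1–2 μl of her highest-titre stock, keep imaging and scoring the same for both genotypes, and book the microscope.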